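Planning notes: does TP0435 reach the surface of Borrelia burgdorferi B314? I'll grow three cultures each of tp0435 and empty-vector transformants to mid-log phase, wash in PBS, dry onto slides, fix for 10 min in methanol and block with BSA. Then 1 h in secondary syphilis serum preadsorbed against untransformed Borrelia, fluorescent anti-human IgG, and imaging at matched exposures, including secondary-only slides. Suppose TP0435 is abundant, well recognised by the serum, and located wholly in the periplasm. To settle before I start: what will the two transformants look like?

Let's sketch what the antibody meets. In a living spirochete, the outer membrane keeps IgG out of the periplasm. But we have dried the cells and put them in methanol for ten minutes before adding serum. Drying damages that fragile membrane and methanol extracts its lipids, so we should expect essentially every cell to be permeable, with its proteins fixed in place.

Does the comparison cancel this out? Both strains are permeabilised equally, but only one has TP0435 to expose. Preadsorption lowers the Borrelia background, and secondary-only slides check the secondary antibody. None of these controls tells us which side of the membrane the antigen was on. Residual cross-reaction with internal proteins such as flagellin might brighten both strains somewhat, but is unlikely to hide an abundant, well-recognised antigen.

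So we will see brightly fluorescent tp0435 spirochetes, dim or dark empty-vector cells, and dark secondary-only slides. That is the same picture that surface exposure would give, even though the protein is wholly periplasmic.

To test location, we should incubate live, gently handled cells with serum and wash them before fixing, with anti-FlaB as an integrity control and methanol-treated cells alongside. Periplasmic TP0435 should then stain only in permeabilised cells, as FlaB does.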